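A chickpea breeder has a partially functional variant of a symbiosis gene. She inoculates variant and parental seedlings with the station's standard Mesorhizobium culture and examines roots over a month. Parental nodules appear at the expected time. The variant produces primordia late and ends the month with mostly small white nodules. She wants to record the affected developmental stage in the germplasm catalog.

**1. How do counts like these arise?**

They reflect plant and bacterium acting together. A fully functional plant may keep its schedule with a suboptimal partner, whereas a weakened one may stall. Its later defects then stay hidden because few nodules get far enough to show them. Neither normal controls nor replication excludes this.

**2. What should she do before naming a stage?**

She should find a highly compatible strain by comparing parental shoot dry weights under low nitrogen, then apply it and the standard culture separately to both genotypes at matched density. She should score infection with marked bacteria and track primordia, white nodules and pink nodules, testing whether the genotype difference depends on strain. Acetylene reduction, shoot weights and sections of pink nodules from the compatible pairing cover later functions.

**3. Suppose the better partner removes the delay, but pink nodules stay scarce with both. What belongs in the catalog?**

She should enter reduced pink nodule formation under the tested conditions, plus a strain-dependent early delay. Such shifts rest on limited evidence from Medicago, so she must check rather than assume one in chickpea.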